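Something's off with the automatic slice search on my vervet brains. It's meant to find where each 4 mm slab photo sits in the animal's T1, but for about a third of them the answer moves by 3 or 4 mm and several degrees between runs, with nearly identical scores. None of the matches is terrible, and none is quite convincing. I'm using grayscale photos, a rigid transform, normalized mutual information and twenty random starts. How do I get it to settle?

Most likely the score has a broad, flat optimum, so extra starts won't help. Fit all of an animal's slabs together, with one shared cutting angle, the known order and roughly 4 mm spacing. Distinctive slabs then anchor ambiguous ones.

First mask the photo backgrounds and glare, skull-strip and bias-correct the T1, and check pixel size and left-right flips. Grid-search the stack's offset and two tilts, fitting each photo in-plane and allowing one shared scale factor for fixation shrinkage. Then refine each slab, initially within about 1 mm and 2 degrees.

If freeing the scale sharpens the peak, size mismatch was contributing. If it still wanders, initialize from landmarks such as the anterior commissure and the ends of the corpus callosum.

The hemispheres may also have splayed or slid front to back, so no single plane fits. Fit each with its own 3D mask and wider limits. If their poses consistently differ, blend the transforms across the midline. Leave nonlinear warping until last, since it can make wrong planes look convincing, and fit sparse in-plane and through-plane displacements together.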